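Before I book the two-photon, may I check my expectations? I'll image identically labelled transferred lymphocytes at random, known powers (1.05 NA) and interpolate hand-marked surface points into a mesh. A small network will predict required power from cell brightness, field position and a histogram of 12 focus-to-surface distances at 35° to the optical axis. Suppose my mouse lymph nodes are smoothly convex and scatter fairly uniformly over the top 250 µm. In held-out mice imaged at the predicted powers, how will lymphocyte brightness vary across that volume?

Let's start with what the usual power correction assumes. An exponential ramp with depth suits a flat, uniformly scattering slab, where depth alone fixes every ray's path. A lymph node is curved, so two cells at the same vertical depth can receive quite different excitation. Your mesh supplies that missing geometry. We still need attenuation to follow path length, and cells to be comparable brightness standards, which uniform scattering and identical labelling give us.

Could 12 distances at one inclination throw away too much? With water immersion, 1.05 NA gives a half-angle of about 52°. Beneath a flat surface, paths run from 1 times the depth on axis to about 1.6 at the edge, and our 35° rays sit at 1.22. That is a representative part of the cone, particularly as the outermost rays are attenuated most. Sampling every 30° around it captures tilt and curvature. For the summary to fail, locations with similar histograms would need substantially different transmission. Since signal goes as power squared, a 10% error in delivered power would give roughly 20% in brightness. Folds, fat or large vessels could produce such errors, but on a smooth, uniform node the sampled paths largely determine the others, and the network can learn that relationship.

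We could also run out of power at depth. If the scattering length is roughly 100 µm, reaching 250 µm needs around 12 to 20 times the surface power. Starting from a few milliwatts, that is normally available, provided your random training powers cover the range.

So we should expect approximately uniform lymphocyte brightness throughout the top 250 µm in held-out mice, including beneath the curved flanks, with little systematic trend with depth or field position. Some scatter will remain from cell-to-cell labelling, mesh errors and photon noise, probably a little more in the deepest cells. I would book the microscope.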